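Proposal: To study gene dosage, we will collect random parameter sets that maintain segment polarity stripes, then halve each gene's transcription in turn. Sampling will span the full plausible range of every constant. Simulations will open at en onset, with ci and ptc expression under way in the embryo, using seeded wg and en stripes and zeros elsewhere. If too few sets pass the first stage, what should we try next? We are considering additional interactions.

Review: Many readers would suggest wider sampling, but your ranges already cover what is plausible. I am more concerned that the model and the embryo begin with different inventories. When an established regulator has to accumulate from nothing, its targets go briefly uncontrolled, and positive feedback can turn that brief lapse into a lasting fate.

The uncontrolled target here is en, which WG can induce before CN has built up. A poor yield could thus come from adequate wiring. An added interaction might improve it simply by suppressing this artefact, and you would then be studying dosage in a network with an unnecessary link.

Before adding anything, replace the zeros for ci, CI, CN, ptc and PTC with their steady state, which may raise the yield around sixfold. Obtain it by root finding in one cell with EN and HH at zero, and apply it throughout the tissue except in the en stripe. Solve it separately for each parameter set, and again whenever you halve ci or ptc transcription, since that changes the solution. Keep the stripe seeds as they are and hh at zero. Then rerun the original sets, report the fractions from both starts, and take those that succeed from the equilibrated start into the dosage tests.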